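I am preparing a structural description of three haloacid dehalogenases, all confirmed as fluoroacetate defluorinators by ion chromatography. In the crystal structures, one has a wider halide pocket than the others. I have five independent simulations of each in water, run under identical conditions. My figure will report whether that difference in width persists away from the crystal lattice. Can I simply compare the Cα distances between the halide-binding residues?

Defluorination in this family depends partly on residues outside the active site, so pocket width is a poor guide to which untested homologs will work. That task calls for a classifier trained on complete, assayed sequences. Your activities are already measured and your question concerns width itself, so compare the distances as planned. Use equivalent residue pairs, discard equilibration, check convergence, and average within each run. Calculate uncertainty across the five runs, because neighboring frames are correlated, and plot the results beside the crystal values.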